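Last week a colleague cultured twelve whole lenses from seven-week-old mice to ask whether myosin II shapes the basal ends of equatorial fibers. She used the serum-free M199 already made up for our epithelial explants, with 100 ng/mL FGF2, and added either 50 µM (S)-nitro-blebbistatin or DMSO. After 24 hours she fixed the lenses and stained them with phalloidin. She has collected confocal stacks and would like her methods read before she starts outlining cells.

I would repeat the cultures with two doses lowered.

The larger problem is FGF2. Her medium is meant to make explants differentiate, whereas a whole mouse lens keeps nearly normal equatorial fibers for a day at about 1 ng/mL. Even 5–25 ng/mL further suppresses basal protrusions and crowds the tips, so her controls may be altered enough to hide the drug's effect. She should add 10 µL of 1 µg/mL FGF2 to 10 mL of FGF-free medium for both groups. Omitting it would bring distorted hexagons, extra protrusions and stress fibers.

She should also reduce nitro-blebbistatin to 40 µM and check that the lenses tolerate it. At 50 µM, fibers look abnormal, and damage could be mistaken for a specific response.

These doses rest on mostly qualitative evidence, and effects at 100 ng/mL are extrapolated. She should therefore align vehicle and freshly fixed lenses at the fulcrum, looking for smooth hexagons followed by more posterior lamellipodia. If they differ, she can try 0, 0.5, 1 and 5 ng/mL and keep the best match.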